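When two routes feed one result, shutting either can seem to do little. Today's reading had a good example. Fosmidomycin cuts off malaria parasites' own production of isoprenoids, yet they can take up a stand-in lipid from plasma. Counting parasites doesn't reveal which source they lived on, so plasma makes the drug look less potent.

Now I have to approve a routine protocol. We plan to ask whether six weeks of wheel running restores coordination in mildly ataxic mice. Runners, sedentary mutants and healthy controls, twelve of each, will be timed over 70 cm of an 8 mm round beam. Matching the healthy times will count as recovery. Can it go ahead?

This endpoint is as silent about its origins as the parasite count, so whatever a stand-in achieves will be credited to the normal process. For home-made lipid I can read walking, and for imported lipid, crawling. Mutants may crawl as fast as healthy mice walk. I could then announce recovery in runners that still can't walk the beam, or miss a true benefit because sedentary crawlers already look normal. Published experience is inconsistent, so I need to check our line.

I'll amend the protocol to three filmed trials each at 12, 10, 8 and 6 mm, because the groups might separate only midway or only at 6 mm. A colleague unaware of the groups will record walk, crawl or fail before we examine anything else. We'll compare crawled and walked times within each beam, and judge recovery on walks out of all attempts, alongside times and slips, at every diameter.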